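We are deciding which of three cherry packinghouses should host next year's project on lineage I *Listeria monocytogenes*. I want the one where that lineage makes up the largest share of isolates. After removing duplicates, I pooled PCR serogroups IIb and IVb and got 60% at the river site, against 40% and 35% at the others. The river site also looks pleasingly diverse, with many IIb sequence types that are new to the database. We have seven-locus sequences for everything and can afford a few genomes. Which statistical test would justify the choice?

Settle the lineage counts before testing them, because the river site's lead may rest on its least certain isolates. Pooling IIb with IVb assumes that lineages III and IV have been ruled out, which this PCR cannot do. ORF2819, the marker behind a IIb call, also occurs in some lineage III strains. That lineage can be a large part of the population in one packinghouse and a small part in another, so miscounting it could change your ranking. Controls and reruns will not help, since the marker is really there.

1. Give every established sequence type (ST) its documented lineage. Mark the new IIb types "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."
2. Find the nearest known profile for each new ST, across all sites and serogroups. Six alleles shared with a member of an established clonal complex put it in that complex, and normally in the same lineage.
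3. Place the remaining types on a tree, which is the decisive step. Join their seven sequences end to end in a consistent order, align them with references from lineages I, II, III and IV, and run neighbor joining.
4. Accept a lineage where clustering is clear. Spend your genome budget on isolates with weak support or conflicting loci, and place those using core-genome MLST allele differences.
5. Let the phylogeny overrule the serogroup. Retain the PCR pattern as a separate observation and infer no serotype from it.
6. Recalculate each share as lineage I isolates divided by all deduplicated isolates from that site. If some remain unresolved, calculate it with them counted first as lineage I and then as another lineage.
7. Compare the corrected counts across sites with Fisher's exact test, and report confidence intervals for the shares.

Do not simply move all new types into lineage III or subtract a fixed percentage. Most IIb isolates are lineage I, and too little is known to supply a correction factor. Your own placements will show whether the river site still comes first.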